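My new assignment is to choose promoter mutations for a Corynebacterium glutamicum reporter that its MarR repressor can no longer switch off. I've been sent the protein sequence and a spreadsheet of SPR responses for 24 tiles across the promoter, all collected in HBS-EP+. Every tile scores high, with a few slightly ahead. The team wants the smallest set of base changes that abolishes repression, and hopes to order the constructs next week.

The natural first move is to mutate the top-scoring tiles. But that assumes their small lead reflects sequence recognition, and these measurements were made without reductant. If this repressor carries even one cysteine, oxidation could have raised every score, probably by cross-linking dimers into heavier complexes. I could order a whole set of constructs and miss the operator.

So I'll read the sequence today. If a cysteine is present, the order waits while I request the same scan with pre-reduced protein and fresh 1 mM DTT throughout, including the dilutions. I don't want lower concentrations, extra salt or competitor tried until that is done, because none of them reverses oxidation.

If a handful of tiles then stand clear, I'll have them shortened, align them, and place my substitutions in the shared site, sparing the core promoter elements. The mutant probes get tested in DTT as well.

There is only one protein's worth of precedent, so the paired scans must decide. If they look alike, I'll investigate aggregation, charge effects and the chip surface before designing anything.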